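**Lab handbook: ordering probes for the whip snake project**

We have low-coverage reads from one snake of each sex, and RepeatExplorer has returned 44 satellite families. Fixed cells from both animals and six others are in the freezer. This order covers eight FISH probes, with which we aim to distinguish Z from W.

1. Choose at least four families regardless of female/male ratio, including highly and moderately abundant tandem repeats. Autosomal copies can conceal W enrichment, and equal amounts can occupy different arms.
2. Fill the other places with biased families (normalized ratio ≥ 2, below 0.75, or no male reads), most abundant first. Keep rare, strongly female-biased ones eligible, since they can be W-exclusive.
3. Compare signal positions in several snakes per sex. Even the top ratio, backed by megabases of excess, can reflect one animal's autosomal cluster.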